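A cell biologist might reasonably assume that a delivery particle does nothing until it is loaded. Yet empty lipid-protein disks can boost the numbers of mouse blood progenitors in culture, for reasons still unknown. Testing loaded disks against buffer alone exaggerates the cargo's contribution.

The difficulty arises whenever an additive has a general effect that its control lacks.

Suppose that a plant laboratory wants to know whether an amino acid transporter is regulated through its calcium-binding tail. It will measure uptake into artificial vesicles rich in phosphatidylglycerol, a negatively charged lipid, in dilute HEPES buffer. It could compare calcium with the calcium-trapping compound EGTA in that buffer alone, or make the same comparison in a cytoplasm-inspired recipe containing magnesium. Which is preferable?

The first option sets an additive against an empty space, inviting the same misplaced credit. Calcium's message to the tail is the cargo, while its positive charge, which balances the lipids, is the particle. The laboratory might discover a switch that doesn't exist.

With the mitochondrial carrier citrin, removing calcium without replacement in low salt can abolish transport, probably by destabilising such vesicles. For the plant protein this is only a suspicion, but it favours the second option. Include magnesium when forming the vesicles, and keep about 1.5 mM free in both conditions. Then test a working version without the tail. If the tail really confers regulation, only the intact protein should respond to calcium.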